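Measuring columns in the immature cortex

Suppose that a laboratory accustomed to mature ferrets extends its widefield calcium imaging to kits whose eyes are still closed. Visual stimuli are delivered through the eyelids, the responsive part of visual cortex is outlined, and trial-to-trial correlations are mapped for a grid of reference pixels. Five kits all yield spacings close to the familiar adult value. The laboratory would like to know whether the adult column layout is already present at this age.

Correlation maps arise from shared fluctuations between pixels. If separate columns respond together, correlation falls and rises again with distance. If the entire field responds together, the map is a plateau ending at the drawn outline. A wavelet search assigns a wavelength to either, in the second case apparently by fitting the rim. Neither a plausible value nor agreement among animals therefore demonstrates columns.

The essential control is to measure the outline alone. Set all pixels within each kit's outline to a constant and repeat the fit exactly. (Where the mean is subtracted, substitute a smooth aperiodic decay with matched noise.) Test real against control wavelengths, paired by kit, and present both with a confidence interval for the difference. Accept a spacing only when they differ and broadly filtered maps show recurring patches.

A match leaves the question open, since widespread activity can conceal modules. Two-photon imaging helps to interpret it: high correlations for cell pairs both under 100 µm and 300–400 µm apart indicate widespread coactivation. Any conclusion applies only to evoked activity.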